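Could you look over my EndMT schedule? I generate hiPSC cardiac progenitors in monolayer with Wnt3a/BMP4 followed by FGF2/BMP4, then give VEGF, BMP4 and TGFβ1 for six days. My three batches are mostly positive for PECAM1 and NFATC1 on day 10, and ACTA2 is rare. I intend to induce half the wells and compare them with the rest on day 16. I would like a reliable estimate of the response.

Rederive the cells in E6 with only 100 ng/mL VEGF from day 4, and continue that dose in controls until day 16. BMP4 and TGFβ1 probably predispose cells to turn mesenchymal later, so your clean stain cannot exclude controls that drift and mask induction.

On day 10, switch induced wells from VEGF to 100 ng/mL FGF2 plus 50 ng/mL TGFβ1. Findings vary across labs, so verify that your day-16 controls still match day 10 in shape, PECAM1 and nuclear NFATC1. Keep the original batches only if they prove equally stable.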